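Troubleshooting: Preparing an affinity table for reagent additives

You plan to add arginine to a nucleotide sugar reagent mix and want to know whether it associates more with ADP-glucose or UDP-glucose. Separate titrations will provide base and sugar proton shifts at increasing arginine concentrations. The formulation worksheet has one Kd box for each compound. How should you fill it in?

One peak could mislead you. Proton choice can reverse AMP's ranking in amino acid titrations, so look for similar behavior by fitting each resolved, nonexchanging proton alone.

If results coincide, or only slight or nearly linear shifts diverge, enter a jointly fitted Kd plus the per-proton range. Good performance with proteins and cyclodextrins doesn't guarantee accuracy for these compounds. Omit protons one by one, accepting an order only if the gap exceeds its uncertainty and survives each well-constrained refit.

If large, saturating shifts conflict, add rows and report each proton separately.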